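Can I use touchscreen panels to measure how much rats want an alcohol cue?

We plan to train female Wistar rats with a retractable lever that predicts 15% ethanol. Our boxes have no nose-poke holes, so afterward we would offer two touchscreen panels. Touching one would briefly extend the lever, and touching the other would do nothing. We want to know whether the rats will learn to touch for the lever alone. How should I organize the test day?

Most people would run one session and compare the panels, reasoning that extinction will spoil anything later. That risks a false negative. In non-deprived male Long-Evans rats nose-poking for an ethanol-paired lever, the first test can show nothing, even after brief habituation to the holes. Preference turns up in just some of the subsequent sessions, and just in sign-trackers.

Whether this extends to females, Wistars or touchscreens is unproven. Labs also get differing results, and food cues commonly work in one session. Use the following as your starting point, with the last step as your check.

1. Train a paired group alongside controls that get the lever and ethanol unpaired.
2. Use the training records to pick out sign-trackers, meaning rats that engage the lever.
3. Schedule about four daily tests with no ethanol. Write down your group comparisons and multiple-testing correction now.
4. Take out the fluid port and, if your boxes allow it, put the lever there with a panel on either side.
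5. Extend the lever for 2.5 seconds after each of the first three active touches, then after every two on average (variable ratio 2). Record inactive touches, but give nothing for them.
6. End each session 30 minutes after the first active touch, or at 60 minutes if there isn't one.
7. Compare active minus inactive touches between groups. Plot the first cohort's scores for each day with confidence intervals, giving sign-trackers their own line, to learn when preference appears on your equipment.

Overall touching will probably decline, which is no reason to stop early. Paired rats may also press the earned lever more than controls straight away. That tells you the lever attracts them, but your question is answered by which panel they choose. Reserve the boxes for four days, and draw your conclusion after the last.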